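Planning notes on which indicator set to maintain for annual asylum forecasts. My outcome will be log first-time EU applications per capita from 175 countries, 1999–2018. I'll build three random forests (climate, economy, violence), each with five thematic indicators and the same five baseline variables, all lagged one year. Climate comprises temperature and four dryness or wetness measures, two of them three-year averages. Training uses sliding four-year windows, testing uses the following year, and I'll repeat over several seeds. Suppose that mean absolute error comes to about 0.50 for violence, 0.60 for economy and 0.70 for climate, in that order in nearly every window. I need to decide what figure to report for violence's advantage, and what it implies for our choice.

Random forests and their usual validation were developed for roughly independent cases. Country-years are persistent, so a forest can score well partly by recognising a country and recalling its usual level. Testing on the following year is still appropriate, because real forecasts will concern these same countries. Recognition would distort the comparison if violence indicators were much better country identifiers, but all three forests share the baseline variables, and temperature and economic measures also identify countries well. It is therefore an unlikely explanation for the ordering, although persistence means that carrying forward last year's applications could rival any of the forests.

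A fixed lag also assumes that useful information arrives on a similar schedule for each theme. Drought might act slowly, while violence can displace people within months. To reverse the ranking, however, different lags would have to remove over a sixth of the economic error or nearly 30% of the climate error. Climate already includes three-year averages, and economic indicators generally change slowly, so gains that large are unlikely. Same-year values would be unavailable when a forecast is issued, making the one-year lag a fair match to the task.

The figure to report is a reduction in mean absolute error of about 0.10 log units against economy, the nearest rival, and 0.20 against climate. These are roughly 17% and 29% reductions in log-scale error, and should not be presented as reductions in errors of applicant counts. With natural logarithms, the typical multiplicative miss is about 1.65-fold for violence, against 1.82 and 2.01. Since the order holds in nearly every window, violence is the set to maintain if only one of the three is kept. That choice concerns relative performance a year ahead, and does not measure the causes of migration or the gain over a simple carry-forward forecast.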